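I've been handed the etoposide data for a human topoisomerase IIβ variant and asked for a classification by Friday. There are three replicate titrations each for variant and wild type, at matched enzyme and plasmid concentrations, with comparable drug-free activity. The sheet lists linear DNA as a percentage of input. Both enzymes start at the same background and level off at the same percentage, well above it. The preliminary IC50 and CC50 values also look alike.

Can I go by the half-maximal concentrations? They mislead when a variant's maximum drug-induced cleavage has collapsed, because CC50 then describes the middle of a very shallow rise, and catalytic inhibition may still look normal. Here the measurements are already fractions of input DNA, and both enzymes climb from the same background to the same plateau. The amount of induced cleavage is preserved, so the ordinary potency comparison will answer the question.

My steps are these.

1. I'll use the existing titrations. Concentrations were matched, both preparations are active, and the curves reach saturation, so I have no reason to request more gels.

2. I'll finalise the cleavage fits with cleavage = baseline + A × c^h / (CC50^h + c^h), where c is etoposide concentration, h is the Hill slope, and A is the rise above background. That rise is substantial for both enzymes, so I expect well-defined midpoints.

3. I'll fit the catalytic inhibition curves in the usual way, taking IC50 as the concentration that halves each enzyme's drug-free activity.

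4. For each replicate, I'll divide the variant's CC50 by the wild type's, and do the same for IC50. I'll summarise the ratios on a logarithmic scale with confidence intervals, so that increases and decreases are treated evenly.

5. If the final ratios stay close to one with reasonably tight intervals, as the preliminary values suggest, I'll classify the variant as sensitive. A clearly higher CC50 would instead support resistance through reduced potency.

6. I'll put the ratios in a table and attach the curves in their present units, with a sentence noting the matching net maxima.

The conclusion will refer to the purified enzyme, since that is what was assayed. I expect to write that the variant retains wild-type sensitivity to etoposide under these conditions, and I can finish it from the sheet I have.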